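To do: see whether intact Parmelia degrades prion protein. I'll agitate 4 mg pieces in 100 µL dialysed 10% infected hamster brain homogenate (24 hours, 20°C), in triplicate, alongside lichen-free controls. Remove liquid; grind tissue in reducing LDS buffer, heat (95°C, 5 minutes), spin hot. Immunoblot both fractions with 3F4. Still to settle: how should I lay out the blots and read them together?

Protein that leaves the liquid may have been destroyed or may simply have moved. The lichen soaks up homogenate and offers binding surfaces, including fungal chitin, so the tissue extract is essential. The question is whether bound protein could escape that extraction too. To mimic substantial degradation, most of the missing protein would have to stay attached through grinding and heating in reducing LDS. That treatment unfolds prion protein, dissociates its aggregates and disrupts noncovalent adsorption, while chitin has no ready way to bind it covalently under these conditions. Spinning hot helps keep it dissolved. Minor retention is plausible, but a large hidden pool is unlikely.

Tube walls and the brain's own proteases could also remove signal during 24 hours of agitation. Both act in the lichen-free controls, however, so these provide the appropriate baseline when handled identically, including an LDS rinse of the emptied tube.

Each blot should carry the liquid and tissue extract from a replicate side by side, with the matching control liquid and tube rinse. Include a twofold dilution series of control homogenate, a lichen-only extract and size markers. Record the recovered volumes and load the same proportion of each fraction, such as 10%, since loading equal total protein would distort the balance. Keep the wells and low-molecular-weight region in the image, and use one unsaturated exposure.

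For each replicate, convert the signals to whole-fraction amounts, add liquid and tissue together, and divide by the control total. A weaker liquid signal with the balance recovered from tissue means uptake or adsorption. A combined total clearly below the control supports degradation, especially if smaller fragments appear, although fragments lacking the 3F4 epitope will be invisible. The plan supports that reading as it stands, and without proteinase K treatment it applies to total prion protein.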